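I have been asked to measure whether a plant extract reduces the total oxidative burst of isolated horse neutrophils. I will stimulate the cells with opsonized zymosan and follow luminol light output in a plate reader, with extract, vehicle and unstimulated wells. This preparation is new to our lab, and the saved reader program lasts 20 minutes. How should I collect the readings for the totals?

I need to see the signal come down before I trust a total. If the extract merely delays the burst, an early stop could pass for inhibition. Horse whole blood given about 0.9 µM PMA peaks at around 50–60 minutes, but I can't assume that timing for isolated cells and zymosan. It only warns me that 20 minutes might be too few. Truncated curves would mean drawing fresh blood. I'll record the first few preparations, with and without extract, for 90–120 minutes or until they clearly decline, and set the window from the slowest.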